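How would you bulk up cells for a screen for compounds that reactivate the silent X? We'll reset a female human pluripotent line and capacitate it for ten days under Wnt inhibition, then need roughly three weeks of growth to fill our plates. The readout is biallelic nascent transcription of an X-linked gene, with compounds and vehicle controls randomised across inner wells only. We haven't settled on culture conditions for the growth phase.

Best answer: Edge effects are the usual anxiety with screens, but your randomised inner wells take care of them.

Your weak point is that the assay's starting state is made weeks before it is used. It's tempting to protect such a state by prolonging the treatment that induced it, but success at induction is no evidence of stability. And when you are screening for reversal, any spontaneous relapse imitates a hit.

For you, the tempting choice is XAF (XAV939, Activin A and FGF2), because it prolongs Wnt inhibition. Expect it to leave about a quarter of cells eroded by three weeks, with XIST gone by about seven. Background in your vehicle wells could rise enough to bury weak hits, and later confirmation plates would be worse.

Use E8, despite its association with old, eroded cultures. It holds erosion to around a tenth at three weeks, and XIST is still present at 50 days. No one knows which difference between the media matters, and support comes from only one line, so monitor yours.

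Freeze plenty of vials when capacitation finishes, and transfer the rest to E8 on Geltrex in 5% oxygen. Feed daily, and plate the screen as soon as numbers allow. At freezing and again at plating, confirm that your readout gene is monoallelic, and stain for H3K27me3 alongside XIST and XACT FISH. Don't fail a batch for biallelic XACT alone, as some newly silenced chromosomes retain it. Go back to the bank if the fraction lacking both XIST clouds and H3K27me3 domains keeps rising.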